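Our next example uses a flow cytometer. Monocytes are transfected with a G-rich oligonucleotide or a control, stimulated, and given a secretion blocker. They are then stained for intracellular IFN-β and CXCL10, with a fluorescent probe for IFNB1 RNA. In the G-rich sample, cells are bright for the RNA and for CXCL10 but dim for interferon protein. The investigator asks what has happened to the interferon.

This pattern can arise when a cell shuts down most translation while CXCL10 escapes. Bright CXCL10 staining therefore cannot certify normal protein synthesis, even within the same cell.

Measure viability, and profile polysomes from parallel cultures without the blocker about eight hours after transfection. Fewer polysomes than in controls indicate global shutdown. Then locate both mRNAs across the fractions by RT-qPCR, normalizing to equal added foreign RNA. Escape puts CXCL10 on heavier polysomes as IFNB1 moves lighter. Direct evidence comes from THP-1 cells, so verify this in yours.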